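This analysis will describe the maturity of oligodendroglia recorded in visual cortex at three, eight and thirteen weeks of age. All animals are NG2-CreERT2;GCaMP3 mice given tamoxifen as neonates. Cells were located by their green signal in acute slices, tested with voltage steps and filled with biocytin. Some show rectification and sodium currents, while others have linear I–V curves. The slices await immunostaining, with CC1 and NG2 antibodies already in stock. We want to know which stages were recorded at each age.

**Default assignment.** At every age, a linear, CC1+/NG2− cell without further evidence will be reported as a "differentiating (putatively premyelinating) oligodendrocyte" chosen by live fluorescence. Calling it mature would overstate the evidence, because this profile appears before myelin does. Moreover, GCaMP3 fluorescence wanes with maturation, so myelinating cells are easily overlooked. Even at thirteen weeks, nearly all our linear cells may be premyelinating.

**Staining.** We will add myelin basic protein (MBP) to the panel and visualize the biocytin, distributing markers among cells where necessary. Slices will spend four nights in primary antibody with 1% Triton. An MBP-negative score will be valid only when adjacent myelin is labeled equally deep in the slice.

**Imaging.** Filled branches will be traced through single confocal planes spaced about 0.3 µm apart. Projections will not be scored, because myelin above or below a branch can look colocalized.

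**Final assignment.** We will apply three definitions.

- A precursor has a rectifying curve, sodium currents and NG2+/CC1− staining.
- A differentiating, premyelinating cell has a linear curve, CC1+/NG2− staining and ramified branches without MBP.
- A myelinating cell has filled processes in continuity with MBP+ sheaths. This observation takes precedence over the default.

**Sampling check.** Support for the fading is qualitative and limited to this reporter system, and its size at each age is unknown. We will therefore stain age-matched fixed sections with anti-GFP and compare their labeled stages with our recordings. Finding myelinating cells only after amplification would indicate that live targeting passed them over.

**Reporting.** Counts will be given by age and animal and will describe the recorded sample only. If none of n validly stained cells is MBP+, we will give an approximate 95% upper bound of 3/n, noting that clustering within mice can raise it. We will not infer that the tissue lacks myelinating cells. Any follow-up recordings of them will use a reporter confirmed to stay bright at that stage.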